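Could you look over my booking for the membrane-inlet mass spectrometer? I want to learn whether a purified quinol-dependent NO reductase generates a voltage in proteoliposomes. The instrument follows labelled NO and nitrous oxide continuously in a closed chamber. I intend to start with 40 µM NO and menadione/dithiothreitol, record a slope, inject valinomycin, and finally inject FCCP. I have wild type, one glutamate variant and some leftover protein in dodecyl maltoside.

Spend your first session on the leftover protein. Valinomycin can directly inhibit a quinol-dependent NO reductase, and it will still be in the chamber when FCCP arrives. Whatever the detector, a loss of roughly a third of the activity can erase a modest stimulation. This inhibition is not established across the family, so measure it for both your proteins.

1. Assay each in detergent with solvent, valinomycin, FCCP, CCCP and your planned combination, using working doses and your donor. No gradient can form there. Calculate f = rate with compound / rate with solvent.

2. Pick a protonophore with f near 1 and use it alone on fresh vesicles. About 10 µM CCCP is a reasonable start, and FCCP must pass on its own merits. Dividing an inhibited ratio by f is only approximate, because micelles and membranes take up these compounds differently.

3. Record coupled and uncoupled runs separately until the NO is gone. Sequential injections compare different NO concentrations, and your starting 40 µM may selectively depress the uncoupled rate. Use the NO channel to locate the optimum, probably around 5–10 µM, and read both slopes at that same concentration. Uncoupled rate divided by coupled rate is the respiratory control ratio.

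4. Repeat with phenazine methosulfate/ascorbate to check for a donor-generated gradient. A non-electrogenic cytochrome c-dependent NO reductase should show no stimulation under matched conditions.

5. Before comparing variant and wild type, co-reconstitute each with an aa3-type cytochrome c oxidase and divide the NO ratio by the oxygen ratio. This controls for batch quality, as the two enzymes mostly occupy different vesicles.

A reproducible respiratory control ratio near 2 then supports electrogenicity, without demonstrating pumping or a proton route. A value near 1 fits either electroneutral turnover or a limiting step that ignores the gradient. Measure membrane potential directly to distinguish them.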